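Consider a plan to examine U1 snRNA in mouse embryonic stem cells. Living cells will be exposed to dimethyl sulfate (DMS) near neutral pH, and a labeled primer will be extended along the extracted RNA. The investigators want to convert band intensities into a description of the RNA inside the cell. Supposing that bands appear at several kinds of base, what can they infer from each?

A band arises when reverse transcriptase halts, either naturally or at a chemical adduct. With light modification, the normalized intensity at a position is approximately

I = B + c × k × a,

where B is the natural background, c reflects dose and detection, k is the base's intrinsic tendency to form a blocking adduct, and a represents its exposure and local environment.

1. Subtracting the untreated lane leaves c × k × a. Require this excess in at least three experiments.

2. For A and C, k is appreciable, so the excess is usually read as exposure. For ordinary U near neutral pH, k is small, which is why U is usually masked.

3. A reproducible excess at U therefore implies either a larger k or an unusual a. One intensity cannot separate the two, so attributing it to folding silently assumes that the base is unmodified.

4. Suppose pseudouridine has a larger k. This is the assumed step, and it is the likely explanation for U stops often coinciding with pseudouridines in human telomerase RNA overexpressed in HEK293 cells. Results differ between labs, and mouse U1 needs its own check.

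5. That check must identify the base independently of folding. Treat DMS-free RNA with the carbodiimide CMCT in 7 M urea near pH 9 for 10 minutes at 37 °C. Precipitate, then incubate at pH 10.4 for four hours at 37 °C. Adducts leave G and U but remain on pseudouridine, where primer extension reveals them.

6. Include cellular RNA without CMCT to expose natural stops, and a CMCT-treated unmodified transcript to expose stops that need no cellular modification. A stop unique to treated cellular RNA indicates probable pseudouridine. No stop makes local environment worth considering, while a stop in either control leaves the site unassigned.

The investigators should therefore fold with A and C, retain reproducible U stops as possible pseudouridines, and map them before giving them any structural meaning.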